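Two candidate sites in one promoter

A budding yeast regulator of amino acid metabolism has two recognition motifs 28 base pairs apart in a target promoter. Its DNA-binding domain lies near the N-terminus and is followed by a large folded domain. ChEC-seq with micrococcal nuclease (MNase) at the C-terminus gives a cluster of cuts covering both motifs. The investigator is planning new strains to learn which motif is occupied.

Keep the established linker of about 33 residues, triple FLAG included, and consider moving MNase to the N-terminus. Trimming the linker seems the direct way to tighten the cluster, but it draws MNase towards the protein's end, which need not be near DNA. Here the large domain may hold that end away, so a short tether could abolish cutting. Where a protein ends in a long flexible tail, trimming changes little. These expectations rest on few factors, so test any short version beside the long one.

Before deriving further strains, confirm on a gel that the new fusion cuts after calcium is added. Normal growth does not establish this. Sample between 10 and 60 seconds and choose the best signal over background at known sites.

Scale fragment-end counts by genome size divided by mapped fragments, and subtract similarly scaled free MNase counts. Average around strong, isolated, co-oriented motifs to see the pattern one site produces. Compare the cluster with that pattern, then mutate each motif separately to assign its cuts.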